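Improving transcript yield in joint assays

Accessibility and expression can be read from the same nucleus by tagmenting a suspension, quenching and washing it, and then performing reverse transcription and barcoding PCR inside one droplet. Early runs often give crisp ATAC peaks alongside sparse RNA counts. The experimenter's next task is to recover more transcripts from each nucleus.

Most people first raise MgCl₂ from 2 to 4 mM. RNA improves, but the fraction of ATAC reads in peaks drops, probably because Tn5 and free adapters outlast the washes and generate background. Keep the higher magnesium, but premix two additives at these final droplet concentrations: 1 µM unamplifiable duplex DNA to trap Tn5, and 0.5 µM 3′-blocked oligonucleotide complementary to the adapter. Expect the peak fraction to return to nearly its former level while the RNA gain remains. The explanation is mostly inference, so verify both readouts against unsupplemented 2 and 4 mM controls at equal depth.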